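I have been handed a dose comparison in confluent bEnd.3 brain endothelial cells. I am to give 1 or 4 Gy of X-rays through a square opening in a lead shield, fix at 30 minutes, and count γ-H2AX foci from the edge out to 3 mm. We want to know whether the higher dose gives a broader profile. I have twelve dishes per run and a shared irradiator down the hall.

The natural schedule is to expose the dishes in quick succession, put them on a tray, and wait out the half hour in our own lab. But moving these cells in that window lowers counts at about 1.5–3 mm relative to the edge, which distorts exactly the breadth I am comparing. Treating both doses alike would not give me the undisturbed profiles, and shams on the tray would account only for background.

Perhaps sloshing dilutes messengers that pass from cell to cell, though that is an untested idea. I can plan without knowing the cause.

What I really need is machine time. Each dish must settle and warm up on a heated stage in CO2-independent medium, take its dose, and sit untouched until I fix it there 30 minutes later. I cannot slide it aside to make room for the next. Shams get the same wait. Twelve dishes handled singly means six hours of waiting, plus setup and fixation, so I will book a long day and bring the fixative with me.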